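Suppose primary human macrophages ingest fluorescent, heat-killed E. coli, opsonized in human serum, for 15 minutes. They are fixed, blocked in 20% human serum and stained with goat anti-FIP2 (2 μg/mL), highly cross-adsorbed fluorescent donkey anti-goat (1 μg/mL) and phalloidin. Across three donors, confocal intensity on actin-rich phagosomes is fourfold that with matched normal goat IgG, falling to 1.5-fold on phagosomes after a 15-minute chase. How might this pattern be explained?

Your signal reports where goat IgG is retained, so it is worth asking what you would see if no FIP2 were recruited. The strongest alternative is binding to the bacteria themselves. Goat antibodies can include anti-E. coli reactivity, and normal IgG would not fully control for it if the FIP2 immunogen was made in bacteria. However, the bacteria are still present after the chase, and abundant surface antigens such as LPS are unlikely to largely disappear in another 15 minutes. Your excess over control falls from 3 to 0.5, or about 83%, whereas bacterial binding should mostly persist.

Fc receptors clustered at the cup, or the human opsonizing IgG, could also capture the staining antibodies. Fc binding could even be transient. But 20% human serum supplies roughly 2 mg/mL of competing IgG, about a thousand times your primary concentration, and the secondary is highly cross-adsorbed. Any remaining capture should also appear with matched goat IgG, as should bleed-through from the bacteria or phalloidin, so these cannot readily produce a fourfold difference. Cross-reaction with another transient host protein remains possible, but nothing here points to one.

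The likeliest explanation is that FIP2 is transiently recruited to forming and newly formed phagosomes, then largely leaves as they shed actin and mature. That fits its role as a Rab11 effector linking recycling membranes to the actin-based machinery at sites of uptake. The residual 1.5-fold signal could reflect some retained FIP2 or younger phagosomes, since uptake during the pulse is not synchronous. You can reasonably report early, transient association, although showing that FIP2 is required for uptake would take a depletion experiment.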